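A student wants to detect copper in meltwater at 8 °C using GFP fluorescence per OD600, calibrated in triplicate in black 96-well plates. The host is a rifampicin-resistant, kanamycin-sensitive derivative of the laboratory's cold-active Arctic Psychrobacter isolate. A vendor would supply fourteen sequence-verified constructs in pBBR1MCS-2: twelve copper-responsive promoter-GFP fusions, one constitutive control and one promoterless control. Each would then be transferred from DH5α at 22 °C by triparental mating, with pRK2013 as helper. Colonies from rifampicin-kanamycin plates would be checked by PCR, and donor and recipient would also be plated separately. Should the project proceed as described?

A mating spot can hold around a hundred million recipients, so even one transfer per million would give about a hundred colonies, and each construct needs only a few. Conjugation will be slower at 22 °C than at 37 °C, but that margin makes it a sensible compromise for a cold-active host.

Could background swamp those colonies? Spontaneous rifampicin-resistant donors might appear at around one per hundred million, and the recipient is known to be kanamycin-sensitive. The separate platings should reveal troublesome resistance in either parent. GFP will mature slowly at 8 °C, but the constitutive and promoterless controls will show whether the signal clears the background.

What does that colony estimate assume, though? The plasmid has to replicate after it arrives. A visible colony takes more than twenty doublings, and a plasmid that cannot keep pace is diluted out within the first few. No excess of donors compensates for that, and pRK2013 supplies only transfer functions. The pBBR1 replicon has a broad host range, but that does not guarantee maintenance in a particular Arctic Psychrobacter. Laboratories report mixed results with this vector in the genus, and nothing stated shows that this isolate has ever carried it or expressed its kanamycin marker.

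All fourteen constructs share that one risk. Sequence verification cannot address it, and colony PCR comes only after the purchase. Failure would mean weeks of vendor time and probably thousands in cost spent on the wrong backbone, whereas trying the empty vector takes a few plates and a week or two, using the mating procedure the student must set up anyway.

The order should therefore wait for one pilot mating with empty pBBR1MCS-2 under the planned conditions. If it yields Psychrobacter colonies that regrow on kanamycin at 8 °C and from which intact plasmid can be recovered, the student should order all fourteen and proceed as written. If it yields none while the same donor and helper transfer successfully into an E. coli recipient, the student should establish a shuttle vector with a native Psychrobacter replicon and have the set built in that instead.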